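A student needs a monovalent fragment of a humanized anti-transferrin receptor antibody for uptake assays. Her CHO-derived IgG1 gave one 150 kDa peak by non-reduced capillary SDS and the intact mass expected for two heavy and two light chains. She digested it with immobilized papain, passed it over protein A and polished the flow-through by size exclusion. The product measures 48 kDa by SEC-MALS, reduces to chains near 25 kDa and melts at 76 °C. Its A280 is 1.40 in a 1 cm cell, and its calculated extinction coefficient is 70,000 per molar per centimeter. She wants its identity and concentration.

**Question 1. When would this size, gel pattern and melting temperature be insufficient to identify a Fab?**

They are insufficient when the fragment is made by co-expressing a light chain and a separate Fd chain, which consists of VH and CH1. The chaperone BiP normally keeps unpaired CH1 inside the cell, but some humanized heavy chains pair with themselves and are secreted. The resulting disulfide-linked Fd homodimer weighs about 50 kDa, reduces to 25 kDa chains, binds CH1 resin and melts like Fab. Material made that way needs non-reduced intact LC-MS to establish which chains are paired.

**Question 2. Does that concern apply to her sample?**

It does not, because she cut her fragment from verified pure IgG. A full-length heavy-chain homodimer would have appeared near 100 kDa in the starting material, which contained only the correctly assembled 150 kDa antibody. Each Fd region was therefore already joined to a light chain. Papain cuts at the hinge and leaves that pairing intact. She has no reason to run a heavy-chain-only transfection or any further pairing test.

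**Question 3. How should she finish the characterization?**

She should interpret the routine data in the ordinary way.

1. She confirms that the size-exclusion peak is symmetrical, with a steady mass across it and no larger species from aggregation or incomplete digestion.
2. She checks that the protein A column was loaded within its capacity, since leftover Fc also weighs about 50 kDa.
3. She divides the buffer-corrected absorbance by the extinction coefficient and path length, so that 1.40/(70,000 × 1) gives 20 µM.
4. She multiplies by 48,000 g/mol to obtain 0.96 mg/mL.
5. She runs her usual binding assay to confirm that activity survived the digestion.

She can then label the tube as 20 µM Fab and begin the uptake assays.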